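Feeding worms the bacterium HT115 is meant to deliver RNA that silences a chosen gene. But worms with a hidden copper-import mutation take about twice as long to develop on it, although they grow almost normally on their usual food. A standard bacterium, harmless to wild type, can thus decide how sick a mutant looks.

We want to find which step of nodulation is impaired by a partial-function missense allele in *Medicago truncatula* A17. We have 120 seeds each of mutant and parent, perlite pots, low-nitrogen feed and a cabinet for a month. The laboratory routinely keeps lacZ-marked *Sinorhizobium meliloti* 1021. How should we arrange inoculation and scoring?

This phenotype also needs a second organism, and whatever a default stock contributes will be charged to the mutant.

| Role | Worm | Legume |
|---|---|---|
| Routine bacterium | HT115 | 1021, suboptimal on A17 |
| Vulnerable genotype | Copper-import mutant | Missense mutant |
| False reassurance | Wild type grows well | Wild type nodulates on time |

The match is in pattern only. Copper rescues the worms, whereas the plant effect is unexplained and known from just one allele. Still, using 1021 alone risks placing the defect too early and overlooking the gene's later work.

Because the partner can shift a weak allele's apparent point of failure, compare strains before naming a stage:

- Inoculate separate sets of both genotypes with marked 1021 and marked *S. medicae* WSM419, a highly compatible strain, at equal density.
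- Score root hair curling and infection threads around day 3.
- Count primordia, white nodules and pink nodules around days 4, 10 and 18.
- Test whether the gap between genotypes changes with strain. Assign shared defects to the allele, and report changing ones as strain-dependent.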